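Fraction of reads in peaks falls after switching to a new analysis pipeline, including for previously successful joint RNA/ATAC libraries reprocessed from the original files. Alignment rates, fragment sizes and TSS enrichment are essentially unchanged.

The new pipeline is almost certainly calculating FRiP differently, and the libraries are fine. The likeliest change is the peak set, since stricter thresholds or narrower peaks capture fewer reads. Next comes the denominator, which may now include mitochondrial reads, duplicates or non-cell barcodes. Counting Tn5 insertion sites instead of overlapping fragments also lowers the number.

Take one good library and score both pipelines' fragment files against both peak sets, using one script and the same barcodes. If FRiP follows the peaks, compare total bases covered and the calling settings. If it follows the fragment file, check filtering and deduplication. If all four agree, look at cell calling and each pipeline's FRiP formula.

Then use one definition throughout and reset any per-cell FRiP cutoff using your good libraries, since the old threshold may now discard healthy nuclei.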